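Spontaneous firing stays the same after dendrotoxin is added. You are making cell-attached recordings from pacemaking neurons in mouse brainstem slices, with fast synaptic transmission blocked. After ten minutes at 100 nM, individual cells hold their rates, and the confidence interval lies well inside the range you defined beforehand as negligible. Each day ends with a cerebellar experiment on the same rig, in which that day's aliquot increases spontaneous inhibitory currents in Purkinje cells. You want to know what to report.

Report the negative result as it stands. An unchanged rate is doubtful when it comes from toxin of unknown activity, particularly stock dissolved more than about four weeks earlier, because frozen aliquots may lose strength. Here, the Purkinje cells responded to the same aliquot, on the same rig, on every recording day. The toxin was active and reached the tissue, whatever its age. There is no reason to replace it or repeat the series.

Proceed with the ordinary paired analysis. Subtract each cell's baseline rate from its rate in toxin, show the individual differences, and give the mean and confidence interval, allowing for cells that came from the same animal. State your predefined margin, and mention the cerebellar responses and stock age in the methods.

You can conclude that dendrotoxin-sensitive Kv1 channels contribute little to spontaneous firing rate under these conditions. Keep the claim to rate. A question about threshold, which may move only 1.5 to 4 mV, would call for intracellular recordings compared at matched interspike voltage.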